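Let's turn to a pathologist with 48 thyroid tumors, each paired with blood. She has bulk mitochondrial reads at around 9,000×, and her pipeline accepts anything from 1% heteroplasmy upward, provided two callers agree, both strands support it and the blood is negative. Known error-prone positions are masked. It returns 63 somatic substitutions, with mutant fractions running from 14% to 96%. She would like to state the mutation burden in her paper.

Can she simply divide? Think about when that gets you into trouble. A pipeline that reaches down to 1% can let in systematic errors, however deep the sequencing. The callers share the same reads, the errors can sit on both strands, and the blood can fall just short of the cutoff. What you then see is a heap of calls between 1% and 5%, often too rich in T>G. Faced with that heap, you would retreat to 5% unless its substitution spectrum matched that of the higher calls.

Now, where is her lowest call? It's at 14%. The software was allowed to report variants in the risky range, and it reported none. She could move the cutoff to 5% and have precisely the same list, so there are no low calls to investigate.

So yes, she divides. Sixty-three mutations over 48 tumors gives about 1.3 per tumor. She writes that down along with her calling criteria, as she would for any burden estimate, and gets on with the paper.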